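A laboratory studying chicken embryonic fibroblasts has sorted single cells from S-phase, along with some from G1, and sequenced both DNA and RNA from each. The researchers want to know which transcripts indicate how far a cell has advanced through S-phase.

Replication doubles each region it passes. After correction against G1 cells, binned DNA counts therefore occupy two levels, and progress equals 100 × doubled bins / analyzed bins. The RNA comes from the same cell, so fitting each gene's log expression as a smooth function of this percentage identifies progression markers for these fibroblasts.

Borrowed markers lack that anchor and transfer poorly. Seurat assigns G1 whenever both of its human-derived scores are negative, which can mislabel most of a pure S-phase sample. The rate in chicken is uncertain, so check labels against the DNA.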